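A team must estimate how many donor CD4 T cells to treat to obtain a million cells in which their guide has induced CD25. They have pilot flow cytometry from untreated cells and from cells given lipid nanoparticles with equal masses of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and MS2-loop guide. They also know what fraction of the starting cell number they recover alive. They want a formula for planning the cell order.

With N starting cells, recovery r and guide-dependent positive fraction s, the yield is Nrs. Hence N = 1,000,000/(rs), and everything depends on s.

Positive cells have three sources: baseline expression u, guide-independent activation b, and the guide's contribution s. Excess MPH can make b large, because it can activate promoters untargeted. The pilot measures u + b + s, so subtracting untreated cells gives b + s and may badly underestimate the order. A matched scrambled MS2-loop guide measures u + b, which gives s = targeting fraction − scrambled fraction.

Subtraction cannot remove background cells from the harvest, so b must also be made small. Start at 0.8 : 0.00625 : 1 by mass for dCas9-VP64, MPH and guide, treating this thinly supported ratio as a first guess. Using separate particles, fix dCas9-VP64 at 80 ng and guide at 100 ng per 100,000 cells. Test both guides with zero and 0.1 to 100 ng MPH. Retain the lowest dose with s nearly maximal and b negligible. Co-encapsulate, titrate total dose against scrambled, and remeasure r and s on the intended harvest day before calculating N.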